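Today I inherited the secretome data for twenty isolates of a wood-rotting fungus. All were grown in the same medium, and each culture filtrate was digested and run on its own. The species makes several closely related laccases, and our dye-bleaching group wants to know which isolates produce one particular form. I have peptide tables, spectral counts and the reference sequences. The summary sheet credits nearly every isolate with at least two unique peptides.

I cannot take that sheet at face value. With close relatives around, isolates lacking a gene can still show several of its unique peptides. Insisting on zero might leave me with no negatives either.

I will map the peptides exclusive to this laccase onto its mature sequence. The residues they cover in any isolate become my denominator, and each isolate's coverage is the percentage of those residues it recovers. Then I will plot that against mean counts for one fixed, non-overlapping set of exclusive peptides spanning the region.

If two clusters emerge, my cutoffs go between them. Strong signal throughout means present, faint patches mean probably absent, and anything else stays unresolved. A continuum means I report abundance only. A laccase abundant in every isolate should hold steady, or I will suspect loading.

This test has little validation, so I will request transcript sequencing for representatives. If we later pool isolates with tandem mass tags, negatives could look fully covered, and I would need intensity comparisons against known negatives within each batch.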